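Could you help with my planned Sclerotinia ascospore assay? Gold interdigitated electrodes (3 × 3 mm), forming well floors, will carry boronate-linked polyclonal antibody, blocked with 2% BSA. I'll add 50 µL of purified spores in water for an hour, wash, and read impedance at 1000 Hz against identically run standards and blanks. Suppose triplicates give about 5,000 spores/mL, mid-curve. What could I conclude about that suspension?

I'll start with what reaches the electrode: 50 µL at 5,000 spores/mL contains about 250 spores. At roughly 50 µm² each, they cover only 0.1–0.2% of the floor, so I wonder whether background shifts could rival their signal. But the standards face the same constraint, and this reading sits mid-curve. Background would have to differ systematically between sample and standards, which seems unlikely with purified spores in water and identical washes.

Next I think about settling. Spores this size sink at very roughly a few millimetres per hour, so many should reach the antibody during incubation. Having the electrode as the floor helps, and incomplete capture is built into the calibration. Settling in the source tube could bias the aliquot, but mixing just before pipetting deals with that.

I also consider specificity, since a polyclonal antibody may recognise related fungi, and unoccupied boronate groups can bind surface sugars despite BSA blocking. That could matter for a mixed field sample. Here, contaminants would need to supply a sizeable share of the bound material, which is unlikely in a purified Sclerotinia preparation.

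I would conclude that the suspension contains about 5,000 ascospores/mL as loaded, within the uncertainty of the calibration, and multiply by any prior dilution to get the stock concentration. That estimates total antibody-recognised spores, so I would add a germination test only if I also needed to know how many are viable.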